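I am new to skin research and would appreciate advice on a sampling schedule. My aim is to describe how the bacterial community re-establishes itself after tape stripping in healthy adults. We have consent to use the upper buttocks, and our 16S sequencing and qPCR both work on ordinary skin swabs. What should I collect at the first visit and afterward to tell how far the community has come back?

Collect a surface baseline and a deep baseline at about 10 strips, then make separate wounds with 15.

It is tempting to let the new wound double as the deep baseline. However, bacteria are concentrated in the outer layers, and by about 15 strips qPCR no longer detects their DNA. Comparing later samples with that nearly empty swab would exaggerate how different they are. Relying on the surface alone can also mislead, because regrowth tends to look like the surface on day 1 but like the deeper stratum corneum by day 14.

Before enrollment, check the numbers with your own tape and pressure. The evidence is narrow, and results across laboratories are inconsistent. Measure bacterial load at 0, 5, 10 and 15 strips, and set your deep baseline at the last level dependably above blanks. Repeat this if you move to another site or to diseased skin.

At the first visit, draw three patches of about 2 cm² on one buttock. Keep the first intact, strip the second 5 times and strip the third 10 times, or as your check indicates. Promptly rub each with its own moistened swab for about 50 firm strokes. Giving each depth a patch protects against earlier swabs depleting or mixing the layers.

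At that same visit, draw four patches on the other buttock and strip each 15 times without swabbing. There is no clear benefit in continuing until they glisten.

On days 1, 3, 7 and 14, swab one wound that has never been sampled. An additional intact patch will show natural drift.

In the laboratory, expect low yields. Include swabs exposed only to air, make sure all baselines rise above them, and verify that any pre-amplification leaves composition unchanged.

Finally, present two weighted UniFrac trajectories per person, one relative to their own surface and one to their own deep baseline.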